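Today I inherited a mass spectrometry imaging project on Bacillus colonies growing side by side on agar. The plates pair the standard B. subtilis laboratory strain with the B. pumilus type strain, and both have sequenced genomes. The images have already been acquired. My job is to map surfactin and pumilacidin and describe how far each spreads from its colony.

First I must establish that either compound is there. Reference strains can hold the cluster yet lack the lipopeptide, and this B. subtilis has a defective activating enzyme, Sfp. Plotting predicted masses could just map background. I'll image confirmed producers alongside fresh colonies and label only ions supported by blanks, adducts and fragmentation in each strain. Pumilacidins mostly cling to cells, so I'll judge absence from colony surface extracts, since supernatants commonly show bacillibactin instead. If producers and identity checks pass, persistent negatives across media, times and fractions mean "not detected here."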